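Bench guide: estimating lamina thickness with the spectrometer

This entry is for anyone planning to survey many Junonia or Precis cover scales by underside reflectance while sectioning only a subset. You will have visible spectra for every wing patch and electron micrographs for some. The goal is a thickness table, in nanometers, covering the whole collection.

1. Verify both instruments with a film of known thickness, and correct any fault before it carries into your table.
2. Section several uniform patches of different hues, taking twelve or more readings from at least three scales each to represent their variation.
3. Fit those patches' spectra as films in air with index 1.56, allowing for thickness spread and illumination angles, since both affect the curve.
4. Subtract sectioned from fitted thickness. This is the essential step, because these scales can reflect about 60 nm redder than the ideal model, making fits about 20 nm thicker than sections. Labs disagree on this, so measure your own gap.
5. If differences are small and centered on zero, use the fits unchanged. If they run one way, try subtracting their mean from the fits, holding some patches out of that mean.
6. Tabulate both estimates where they conflict. The cause remains open, so matching the sections does not establish true thickness.
7. Test the held-out patches, as this correction is unproven. Apply it to the collection only if they agree better.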